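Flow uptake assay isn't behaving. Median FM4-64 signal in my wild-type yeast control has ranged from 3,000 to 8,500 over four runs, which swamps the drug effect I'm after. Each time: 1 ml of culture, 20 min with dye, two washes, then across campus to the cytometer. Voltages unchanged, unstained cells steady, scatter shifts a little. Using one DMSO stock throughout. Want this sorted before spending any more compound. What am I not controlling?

My best bet is the trip across campus. Unless the cells are cold, they keep trafficking FM4-64 after washing and can recycle a large fraction back out within minutes. Growth state comes next, especially given your scatter shifts. I'd tighten things in this order.

1. Stop uptake sharply. At exactly 20 minutes, dilute into ice-cold buffer containing 10 mM each of sodium azide and sodium fluoride. Wash twice in the same buffer, transport on ice in the dark, and read after a consistent delay.

2. Fix growth phase and cell number. One millilitre can contain very different amounts of membrane competing for dye. Grow for at least two doublings to an OD600 of about 0.5, then resuspend equal OD units in fresh medium.

3. Standardise labelling. Use a water bath, one batch of medium and a prewarmed dye master mix, with matched DMSO. Freeze single-use aliquots, since even one stock can drift with repeated thawing and light exposure.

4. Check the measurement. Gate on singlets and exclude the very bright dead cells. Run fluorescent beads each session, because unstained cells are a weak test of red channel stability.

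Before using more compound, label one wild-type culture and split it after washing. Keep half in cold stop buffer, handle half as usual, and read both on arrival and 30 minutes later. If only the usual sample falls, transport is implicated. Include cultures harvested at OD 0.3 and 1.0, labelled at equal density, to test growth state. A sample labelled on ice will show how much signal is residual surface dye, and whether you need a third wash.

Then repeat the tightened protocol on three days. Some variation will remain, so always split one culture into drug and vehicle tubes and express the result relative to that day's vehicle, after subtracting the ice control. If it is still too noisy, do the labelling next to the cytometer.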